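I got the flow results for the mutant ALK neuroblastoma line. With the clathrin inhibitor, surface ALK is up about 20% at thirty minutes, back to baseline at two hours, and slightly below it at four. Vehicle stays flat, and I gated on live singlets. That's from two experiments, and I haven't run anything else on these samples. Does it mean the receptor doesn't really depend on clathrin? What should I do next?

No, it doesn't rule out clathrin dependence. An early rise fits reduced uptake, and the later fall could reflect reduced delivery to the surface, uptake by another route, shedding, or a drug that loses activity or stresses the cells. Mutant ALK can also be largely intracellular, limiting the rise. Still, 20% in two experiments is tentative.

I'd proceed in this order:

1. Check that the block holds. At thirty minutes, two hours and four hours, give fluorescent transferrin (about 25 µg/ml, serum-free) for five to ten minutes, then acid wash. If uptake recovers, replenish the drug and check whether serum is binding it.
2. Repeat the time course, adding a fifteen-minute point and saving lysates. Falling total ALK suggests degradation, shedding or reduced synthesis, while a steady total suggests redistribution.
3. Measure internalisation directly, which is the deciding experiment. Bind a non-activating, unlabelled ALK antibody on ice, wash, warm for 0, 5, 15 and 30 minutes with or without inhibitor, then stain what remains with a fluorescent secondary.
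4. Confirm with clathrin heavy chain or AP-2 knockdown for about 72 hours, since these inhibitors have off-target effects.

If ALK internalises normally while transferrin is blocked, you have good evidence for a clathrin-independent route.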